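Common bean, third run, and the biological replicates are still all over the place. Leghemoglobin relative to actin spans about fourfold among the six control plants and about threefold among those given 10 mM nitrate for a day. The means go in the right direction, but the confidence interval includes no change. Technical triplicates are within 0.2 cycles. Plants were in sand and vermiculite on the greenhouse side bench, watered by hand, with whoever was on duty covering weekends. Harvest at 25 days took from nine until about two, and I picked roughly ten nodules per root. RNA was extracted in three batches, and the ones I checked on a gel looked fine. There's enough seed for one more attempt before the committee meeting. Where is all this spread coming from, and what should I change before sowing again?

My best bet is that the plants really differ, through nodule sampling and growing conditions. Your triplicates clear the qPCR pipetting. In order of likelihood, I'd address these:

1. Ten nodules can be very different mixtures of ages. Inoculate at sowing, then pool 20 to 30 similarly sized crown nodules per plant. Choose by position, since nitrate can change color.
2. Uneven watering stresses nodules and alters the nitrate dose. Use drippers or measured volumes, including weekends, block the pots away from the wall, and apply nitrate until it drains freely.
3. A five hour harvest adds daily rhythms and unequal exposure. Recruit help, alternate control and treated plants, finish within 90 minutes, and freeze each sample immediately.
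4. Actin or extraction batch may contribute. Balance treatments across batches, treat with DNase, reverse transcribe together, and add two validated references.

Before sowing, plot your existing ratios and actin Cq values against harvest order, bench position and batch, then run another reference on the same cDNA. If the spread shrinks, you may rescue this run. Do the statistics on delta Cq, and analyze all three runs together with run as a block.

Next time, aim for ten plants per group. If seed allows, add a 48 hour harvest with its own controls, since a larger drop will show through the remaining noise. Also keep the routine feed and water free of nitrate, since even 0.5 mM can lower leghemoglobin transcripts in Lotus and might narrow your difference in bean.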